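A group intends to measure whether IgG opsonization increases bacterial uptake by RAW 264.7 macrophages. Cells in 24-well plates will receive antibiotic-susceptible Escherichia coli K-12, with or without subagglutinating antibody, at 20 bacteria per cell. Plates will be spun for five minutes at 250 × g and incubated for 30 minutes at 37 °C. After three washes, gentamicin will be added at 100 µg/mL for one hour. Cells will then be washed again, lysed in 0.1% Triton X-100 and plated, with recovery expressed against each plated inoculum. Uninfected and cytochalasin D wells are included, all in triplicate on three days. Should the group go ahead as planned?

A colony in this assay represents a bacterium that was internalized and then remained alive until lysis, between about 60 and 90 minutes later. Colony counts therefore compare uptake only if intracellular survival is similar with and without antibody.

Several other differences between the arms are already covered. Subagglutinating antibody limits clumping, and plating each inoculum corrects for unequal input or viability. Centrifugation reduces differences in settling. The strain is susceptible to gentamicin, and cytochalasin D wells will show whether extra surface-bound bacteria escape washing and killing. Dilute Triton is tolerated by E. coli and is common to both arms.

Will the macrophages keep their contents protected until lysis? Damaged cells would admit gentamicin or detach, but K-12 is not cytotoxic, and five minutes at 250 × g with 20 bacteria per cell is mild treatment. The monolayer should tolerate both the spin and the full hour of antibiotic. That hour at 100 µg/mL, following three washes, should leave far fewer external survivors than there are internal bacteria, since macrophages engulf this organism readily.

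Some bacteria will die in phagosomes, and entry through Fc receptors may hasten their death. That would make the measured increase smaller than the true one, so higher recovery with antibody would still support greater uptake. A flat result would be less conclusive, as with any viable count. The question is whether uptake increases, however, and a short infection followed by a single hour of gentamicin is a reasonable way to ask it.

Triplicate wells cover handling noise, and the three days supply independent paired comparisons. The group should go ahead with the experiment as planned.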